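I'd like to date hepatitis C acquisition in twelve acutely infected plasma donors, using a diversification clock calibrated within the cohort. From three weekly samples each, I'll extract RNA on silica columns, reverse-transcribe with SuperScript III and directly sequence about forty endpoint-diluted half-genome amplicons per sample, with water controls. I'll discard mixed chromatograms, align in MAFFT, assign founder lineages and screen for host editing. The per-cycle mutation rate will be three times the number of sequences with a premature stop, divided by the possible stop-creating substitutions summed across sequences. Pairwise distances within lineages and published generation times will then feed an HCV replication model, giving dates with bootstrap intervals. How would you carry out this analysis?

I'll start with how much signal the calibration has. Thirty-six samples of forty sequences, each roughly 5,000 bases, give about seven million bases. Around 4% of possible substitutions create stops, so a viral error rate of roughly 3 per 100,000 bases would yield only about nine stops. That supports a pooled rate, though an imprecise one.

With so small a numerator, I need to ask whether each stop-bearing sequence really represents a separate mutation. The formula assumes that such genomes leave no descendants. Yet they share cells with intact genomes, whose proteins might keep them replicating and circulating. I can't say how often that happens, but if just one of nine stops were sampled five times, I would count thirteen. The clock would run nearly half again too fast, and the infections would look too recent.

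Could identical stops instead arise independently? A donor's 120 sequences form about 7,000 pairs, each with some 600 possible stop-creating substitutions. At one in 100,000 per substitution, I expect a chance match in fewer than one donor in two thousand. Away from editing hotspots, merging repeats therefore loses almost no real events. Reverse transcription errors will remain, so even the merged rate may be somewhat high.

I would keep the bench work and change the numerator. After setting aside edited sites, I would pool all three weeks within each donor and count identical stops in a founder lineage once, since checking samples separately would miss a persisting stop. Every scored sequence stays in the denominator. I would date the infections with that rate and its Poisson uncertainty, reporting the uncollapsed result as a sensitivity analysis.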